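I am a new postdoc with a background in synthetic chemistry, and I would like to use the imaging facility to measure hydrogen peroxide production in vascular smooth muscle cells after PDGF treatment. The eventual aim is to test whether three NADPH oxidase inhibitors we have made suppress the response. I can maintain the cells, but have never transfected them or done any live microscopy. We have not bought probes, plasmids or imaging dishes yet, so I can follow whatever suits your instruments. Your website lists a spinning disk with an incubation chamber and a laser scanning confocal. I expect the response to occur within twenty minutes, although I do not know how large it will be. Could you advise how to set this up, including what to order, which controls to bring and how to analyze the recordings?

I would use the spinning disk with HyPer7, a sensitive, reversible, pH-stable peroxide sensor. Avoid DCFH-DA, which is nonspecific and photo-oxidizes. Order cytosolic HyPer7 from Addgene, #1.5 glass-bottom dishes, phenol red-free medium and PDGF-BB. These cells transfect poorly, so arrange help with nucleofection or lentivirus.

Allow 48 hours for expression, serum-starving for the final night. At 37°C with 5% CO2, alternate low-power 488 and 405 nm excitation, collecting around 525 nm every 30 seconds. Record five minutes of baseline, add prewarmed PDGF to 25 ng/mL, follow for thirty minutes, then saturate with 100 µM peroxide.

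Start with a pilot comparing PDGF against vehicle. If the response is weak, try membrane-targeted HyPer7, which sits nearer the oxidases. Then pretreat with inhibitors for thirty minutes, alongside matched DMSO (0.1% or less) and a PDGF receptor inhibitor such as imatinib. Check each compound for fluorescence on untransfected cells, and against a submaximal peroxide dose to reveal scavenging or sensor interference.

In Fiji, subtract background, outline each cell and normalize its 488/405 ratio to baseline. Compare areas under the curve, using about twenty cells per condition on each of at least three days, with days as your replicates.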